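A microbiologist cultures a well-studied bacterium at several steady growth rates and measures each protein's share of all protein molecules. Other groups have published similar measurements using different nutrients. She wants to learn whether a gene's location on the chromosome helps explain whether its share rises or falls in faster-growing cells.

Why are her own data insufficient?

One experiment's errors and conditions can flip gene slopes, concealing or inverting the overall pattern.

What should she calculate?

She should fit ln(share) against growth rate separately in every suitable dataset, then average each gene's slopes with weights of 1/SE², where SE is the slope's standard error.

How can she tell whether noise still matters?

She should recompute those averages from about 100 random draws of conditions at each of several sizes. If their correlation with location keeps strengthening up to the full collection, she is probably underestimating it.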